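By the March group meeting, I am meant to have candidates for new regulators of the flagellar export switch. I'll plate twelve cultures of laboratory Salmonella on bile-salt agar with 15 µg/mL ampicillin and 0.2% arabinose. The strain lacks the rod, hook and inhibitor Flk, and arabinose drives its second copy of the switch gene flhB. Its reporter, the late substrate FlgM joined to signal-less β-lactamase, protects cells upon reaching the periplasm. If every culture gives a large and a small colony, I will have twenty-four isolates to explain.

None counts as a candidate until I have knocked out fliP, disabling the flagellar exporter, and rechecked resistance. With this strain and picking scheme, secY mutants can fill about half the collection. Their reporter very probably leaves by the Sec pathway instead.

The selection also yields pore mutants in fliP, fliQ or fliR, which depend on the hook ruler FliK although no hook exists, so sequencing only regulators won't do.

Isolates that stay resistant go back in the freezer. I'll map and sequence the remainder and present those in March.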